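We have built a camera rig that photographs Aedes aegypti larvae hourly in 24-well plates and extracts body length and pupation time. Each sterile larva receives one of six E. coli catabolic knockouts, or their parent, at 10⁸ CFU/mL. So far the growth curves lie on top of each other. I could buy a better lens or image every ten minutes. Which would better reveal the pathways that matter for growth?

Change the inoculum before the optics. Your starting cells probably bring enough ready-made nutrients to cover a missing pathway, and sharper pictures cannot undo that. A small population must build itself from the diet, which tests its metabolism.

Image every strain, washed, at roughly 10³ CFU/mL alongside your present dose, with equal food. Verify that the parent still supports development, and count viable bacteria in water and larvae from parallel wells. Poorer development with parent-like counts suggests a metabolic contribution. Such masking is known only for fatty acid degradation, so include that knockout.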